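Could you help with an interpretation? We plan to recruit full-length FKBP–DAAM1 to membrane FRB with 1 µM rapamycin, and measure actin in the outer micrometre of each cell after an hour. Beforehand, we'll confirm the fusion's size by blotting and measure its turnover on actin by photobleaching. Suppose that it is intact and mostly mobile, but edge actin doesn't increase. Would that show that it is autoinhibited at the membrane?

Neither of your checks shows the protein arriving where you will test it. Delivery can stall because of conditions in the cell, and the stall then gets mistaken for a property of the molecule. In leaf cells left in the dark, a chloroplast membrane protein can pass for a soluble one, probably because it needs a light-generated proton gradient to finish its journey.

In your cells, the hindrance is probably intact actin. DAAM1 shows only minor membrane enrichment after an hour of rapamycin, even though photobleaching makes it look largely mobile. You would be attributing to autoinhibition what failed recruitment is enough to explain.

To get an interpretable answer, detach it from actin first. After a baseline, give 1 µM rapamycin and 500 nM latrunculin A together for around 15–20 minutes. Image at least once a minute, because the actin nodes that cue the washout may last only 4–7 minutes. Once you see them, and DAAM1 is at the membrane, wash three times within three minutes in warm medium containing 1 µM rapamycin. Resume imaging immediately, and compare edge regrowth with that in cells taken through the same steps without rapamycin.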